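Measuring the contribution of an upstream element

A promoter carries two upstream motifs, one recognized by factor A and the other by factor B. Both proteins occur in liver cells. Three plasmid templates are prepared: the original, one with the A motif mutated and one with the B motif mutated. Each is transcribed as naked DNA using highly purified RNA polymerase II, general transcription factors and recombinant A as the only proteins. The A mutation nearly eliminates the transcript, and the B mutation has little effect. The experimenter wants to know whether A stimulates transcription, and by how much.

Begin by listing what could bind the template. In cells or crude extracts, a site can be essential because its protein keeps a repressor from acting. That repressor's own site may look inert until both sites are mutated and transcription returns. Single mutants cannot settle the roles under those conditions.

This reaction contains neither B nor any other repressor for A to oppose. The ordinary comparison of single mutants with the original is therefore sufficient, and a doubly mutated template is unnecessary. Proceed as follows.

1. Confirm that the substitutions leave the core promoter intact, and use equal amounts of templates of similar purity and supercoiling.

2. Add to every reaction a reference template that lacks both motifs and yields a distinguishable transcript.

3. Transcribe each test template with and without A, using the same protein preparations. Set up independent replicates, and stop them while product is still accumulating linearly.

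4. Subtract background from each signal, then divide the test signal by the reference signal from the same tube.

5. For each template, calculate fold stimulation as the normalized signal with A divided by the normalized signal without A. Report the mean and the spread among replicates.

6. Compare the templates. Activation through the A motif predicts stimulation well above one for the original and the B mutant, and close to one for the A mutant. Without A, all three should give similar basal signals.

If these conditions hold, conclude that A activates transcription through its motif in this system, by the factor calculated for the original template. The B mutant serves as a control showing that a nearby change in the DNA is tolerated. What B does in liver cells is a separate question, which requires an assay containing B.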